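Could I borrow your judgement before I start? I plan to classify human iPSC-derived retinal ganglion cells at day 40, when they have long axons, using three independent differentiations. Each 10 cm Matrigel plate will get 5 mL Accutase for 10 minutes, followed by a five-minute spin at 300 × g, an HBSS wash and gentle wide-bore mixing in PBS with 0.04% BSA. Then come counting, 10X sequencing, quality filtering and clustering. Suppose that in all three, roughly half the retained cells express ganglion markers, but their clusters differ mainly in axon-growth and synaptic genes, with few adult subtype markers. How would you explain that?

Let's first ask whether our harvest could create this picture. Accutase and mixing will tear axons, so we could be sequencing dying cells. But the soma, roughly 10–15 µm across, usually reseals within seconds to minutes and keeps most of its RNA. Five millilitres covers the plate about 1 mm deep, ten minutes is mild, and 300 × g is routine. Even if we lost a third of the ganglion cells, a starting share of 60% would only fall to 50%. To hide adult subtypes, we would need to lose nearly all mature cells in all three runs.

Could injury switch on the growth genes? Our roughly one-hour preparation allows FOS and JUN to rise, whereas a regeneration programme takes many hours to days. Dying cells would mainly show low counts and high mitochondrial fractions, which we filter out. Dropout could hide individual subtype markers, but pooling hundreds of cells per cluster should reveal most.

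So we are most likely seeing immature ganglion cells at different stages of maturation. Day 40 corresponds roughly to early fetal retina, when cells are born over weeks and move from axon extension towards synapse formation, well before most adult identities emerge. We should label the clusters as developmental states, checking their order against fetal retina and their identity with POU4F2, ISL1 and RBPMS.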